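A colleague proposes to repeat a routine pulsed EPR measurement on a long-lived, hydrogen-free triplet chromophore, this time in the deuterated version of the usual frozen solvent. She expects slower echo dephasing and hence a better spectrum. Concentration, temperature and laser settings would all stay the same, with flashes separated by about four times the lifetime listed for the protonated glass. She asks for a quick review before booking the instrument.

Reusing the laser rate is customary, but it assumes an unchanged lifetime. Even hydrogen-free triplets may last longer in deuterated glass. The evidence is limited, with Y3N@C80 apparently gaining about a third in cold deuterated toluene, but four lifetimes leaves no margin against surviving triplets distorting the signal.

She should record the new sample's echo over about five expected lifetimes after excitation and extract the triplet decay time, halving the repetition rate until that value and the per-shot signal are stable. She should then allow at least five measured lifetimes between flashes.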